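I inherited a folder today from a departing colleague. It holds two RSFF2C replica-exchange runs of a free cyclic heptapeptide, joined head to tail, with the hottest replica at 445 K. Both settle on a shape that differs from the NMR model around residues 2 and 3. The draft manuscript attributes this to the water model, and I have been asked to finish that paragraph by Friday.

I can't support that explanation yet. RSFF2C descends from Amber14SB, and in a ring this tight, two ψ angles may have to swing simultaneously. If 445 K rarely gets them over, the second run merely reproduced the first one's difficulty.

Today I'll compare φ, ψ and ω with the NMR values and trace the mismatched angles through each replica. If they never switch, or switch once and stay, the populations haven't equilibrated.

The most useful new job is a hotter ladder with identical water and parameters. I'll go high enough to see repeated crossings, then ask whether this shape loses weight at 300 K. I'll also queue one job that switches to simulated tempering and another that changes only the torsion parameters. Should the shape stay on top while freely coming and going, I can fault the model.

If we need a predicted structure, I'll cluster equal samples from several force fields and samplers together, since their errors tend to scatter.

If Friday arrives before the results, I'll write that torsional trapping is likely but unconfirmed.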